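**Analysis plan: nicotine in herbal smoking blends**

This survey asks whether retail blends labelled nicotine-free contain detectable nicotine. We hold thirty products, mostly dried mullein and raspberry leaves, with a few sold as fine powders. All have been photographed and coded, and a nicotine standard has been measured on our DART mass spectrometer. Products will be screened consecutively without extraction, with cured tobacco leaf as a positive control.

**Presentation.** Every solid, including the control, will be enclosed in paper. Bare leaves in forceps can scorch and release particles, and tobacco lodged in the inlet could make subsequent products appear positive. Porous paper confines leaves and powders while letting nicotine out.

A gloved analyst will fold 7 cm qualitative cellulose filter discs (80 g/m²) twice into cones, placing 10 mg of leaf or 20 mg of powder at each tip. Cones will be clamped by pressure alone against a height stop, with the tip on the gas axis and the holder outside the flow.

**Acquisition.** We will use a 3 cm source-to-inlet gap, positive mode, helium at 3 L/min and 30 s exposures. Initial gas and grid settings will be 350 °C and 50 V for leaves, and 200 °C and 350 V for powders. Height and temperature will be tuned on triplicates until nicotine consistently exceeds three times the noise, without passing 400 °C.

**Controls.** Empty cones will be run at each setting and after strong signals, when we will also inspect for particles and scorching. Because enclosure can weaken signals, claims about traces or concentrations will require extraction and LC-MS/MS.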